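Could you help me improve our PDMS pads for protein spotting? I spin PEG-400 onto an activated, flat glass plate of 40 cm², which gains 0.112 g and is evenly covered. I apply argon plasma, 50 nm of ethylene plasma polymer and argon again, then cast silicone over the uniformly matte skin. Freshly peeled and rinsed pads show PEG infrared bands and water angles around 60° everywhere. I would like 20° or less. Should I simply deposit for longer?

Yes, a longer deposition is the sensible next step. Plasma adjustments are the wrong place to start when the PEG is more than roughly 50 μm deep. The skin then fails to close or survive casting, probably because its folds have no floor to rest on, and the pad reads near 115°. Your weight gain, however, corresponds to 10,000 × 0.112/(1.123 × 40), or about 25 μm, taking the density as 1.123 g/cm³. That is within the desired 20–30 μm, and your matte skin and infrared bands are consistent with successful transfer. Moderate wetting is what I would expect from so thin a deposit.

1. Keep activating, spinning and weighing the plates exactly as you do now.
2. Aim for about 200 nm of ethylene plasma polymer. Begin with four times your present deposition time, holding power, pressure and gas flow constant.
3. Verify the thickness on a silicon witness piece, since growth may not be exactly proportional to time.
4. Retain both argon treatments, and confirm that the skin still looks closed.
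5. Cast, cure, peel and rinse as before. Make one pad with your current recipe as a reference.
6. Measure several spots on both pads at the same age, and check the bands near 2860 and 3100–3650 cm⁻¹. The thicker coating may absorb the droplet, in which case you should record that instead of forcing an angle fit.
7. Plan to spot within about a week. Over months, expect angles to drift up to 50–70°.

Thickness guidance comes from a narrow range of conditions, so let your own angles determine the final deposition time.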